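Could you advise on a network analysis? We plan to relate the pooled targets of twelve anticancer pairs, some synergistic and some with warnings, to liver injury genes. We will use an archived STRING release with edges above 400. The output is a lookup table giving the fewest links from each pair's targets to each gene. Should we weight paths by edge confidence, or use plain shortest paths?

Database updates are the common worry, but your archived release cannot change.

What gives me pause is a distance calculated for target sets of unequal reach. When a number stands for some other property, anything else that moves it can single out the wrong group. Thus synergistic pairs without warnings tend to sit closer than antagonistic, flagged pairs to both disease and toxicity genes, possibly through having more numerous or central targets. Inferring risk calls for propagation and enrichment, and even those can fail for heart and nerve toxicity.

In your table, however, distance stands for nothing else. The fewest links is, by definition, the unweighted shortest path. If a hub target brings a gene within one link, then one is the correct entry.

Use plain shortest paths, since weighting could select a route with more links. Run a breadth-first search from each pair's targets, and record the step at which each gene is reached.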